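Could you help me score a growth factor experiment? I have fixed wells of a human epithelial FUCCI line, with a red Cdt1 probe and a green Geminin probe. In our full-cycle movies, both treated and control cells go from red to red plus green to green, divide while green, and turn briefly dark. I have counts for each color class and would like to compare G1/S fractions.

Double-positive counts become ambiguous when the Cdt1 probe returns before division, as in axolotl FUCCI, where a long EdU pulse is needed to separate G1/S from G2/M. Your movies show just one overlap, with cells staying green into division, so conventional scoring applies.

Divide double-positive nuclei by total nuclei in each well, then compare treatments across independent experiments. You need no EdU for this. Experience with these reporters varies between labs, so check the color order again if you change construct or species.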